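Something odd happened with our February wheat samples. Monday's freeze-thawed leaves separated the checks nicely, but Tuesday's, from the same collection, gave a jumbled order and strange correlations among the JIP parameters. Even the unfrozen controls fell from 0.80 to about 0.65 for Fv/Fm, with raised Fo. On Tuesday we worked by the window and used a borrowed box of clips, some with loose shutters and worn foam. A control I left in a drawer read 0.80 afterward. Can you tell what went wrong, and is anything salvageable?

Stray light almost certainly leaked into the clips, preventing full dark adaptation. That raises apparent Fo, lowers Fv/Fm and distorts the JIP parameters calculated from them. The drawer control's 0.80 argues against deterioration in storage.

To confirm, dark-adapt controls for 30 minutes in good and borrowed clips, both by the window and in darkness. Replace leaky clips and work in dim light.

Keep Monday's data, but exclude Tuesday's, since leakage varied between clips and cannot be corrected afterward. If the leaves were kept cold and moist, remeasure them with checks after proper dark adaptation. Treat that as a separate, provisional batch, because injury develops after thawing and window light may have added damage. Otherwise, freeze fresh samples, and start each session by confirming that controls read about 0.80.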